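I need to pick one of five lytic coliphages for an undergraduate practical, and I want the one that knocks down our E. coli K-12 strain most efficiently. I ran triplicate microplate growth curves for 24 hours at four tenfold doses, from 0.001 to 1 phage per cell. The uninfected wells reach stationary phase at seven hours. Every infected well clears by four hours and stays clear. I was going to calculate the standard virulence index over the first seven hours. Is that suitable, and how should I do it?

Yes, the standard index suits these data. Stopping at stationary phase causes trouble when a phage lyses cultures only after the control has levelled off. Such a phage looks inactive, which is why a host range screen of diverse phages is better integrated over a fixed 24 hours. All your wells clear at least three hours before the cutoff, so the usual window contains every lysis event.

1. Subtract the medium blank from each reading, and check that the replicate controls agree.
2. Set the integration limit at seven hours, and use it for all five phages and all doses.
3. Find the area under each curve by the trapezoid rule. For each interval, multiply the mean of the two OD readings by the time between them, then add up the intervals.
4. At each dose, calculate local virulence as v = 1 − A(infected)/A(control), where A is that area. A value near zero means little effect, and a value near one means almost complete suppression.
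5. Plot v against log10 of the number of phages per cell, which runs from −3 to 0.
6. Take the area under this plot and divide it by 3, the largest area possible over your dose range. This is the virulence index.
7. Repeat the calculation for each replicate series, and rank the phages by their means. Report the spread, along with the medium, temperature and dose range, because the index depends on those conditions.

Extending the integration would only add hours in which every infected well is clear and every control is turbid. That would push all five scores toward one and compress the differences in speed that you care about.

Choose the phage with the highest index. If the top two differ by less than the replicate variation, take whichever is easier to prepare for the class.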